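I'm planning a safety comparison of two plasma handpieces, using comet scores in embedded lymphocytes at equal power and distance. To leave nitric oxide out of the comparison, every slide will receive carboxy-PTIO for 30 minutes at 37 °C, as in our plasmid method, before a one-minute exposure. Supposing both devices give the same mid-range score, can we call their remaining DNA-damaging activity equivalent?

Both arms share an additive whose credentials come from a cell-free test. If a shared ingredient injures cells, it can set the reading everywhere and make different treatments look identical. Your matching scores might thus describe the scavenger, and conceal a harsher handpiece.

Although it protects naked DNA, carboxy-PTIO alone can produce about 60% damage in lymphocytes, and plasma may not shift that figure. A mid-range score is therefore no reassurance. The effect hasn't appeared in all cells or assays, so check it by incubating slides identically and exposing them to neither device. Compare these with solvent, buffer and positive controls. If they are elevated, lower the dose and reconfirm plasmid protection, or replace the scavenger. Compare the handpieces across several exposure times only after the scavenger-only score matches buffer.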